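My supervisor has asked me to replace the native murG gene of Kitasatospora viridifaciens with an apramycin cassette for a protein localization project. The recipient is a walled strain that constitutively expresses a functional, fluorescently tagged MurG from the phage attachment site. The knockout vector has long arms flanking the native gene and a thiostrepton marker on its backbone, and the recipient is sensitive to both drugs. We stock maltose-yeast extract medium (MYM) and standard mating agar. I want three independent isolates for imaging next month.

Deleting murG makes me think about the recovery medium. When the deletion removes the cell's only MurG and leaves MglA to take over, selection on MYM can fail even though established mutants grow there. That case needs high-sucrose L-phase medium. My recipient, however, already makes functional MurG from another locus, so it will never be without the enzyme. I can use our ordinary plates.

1. I will set up at least three separate conjugations on standard mating agar at 30°C, so that the final isolates are independent. A recipient-only plate will check the selection.
2. After about 20 hours, I will overlay with apramycin at 50 µg/mL, adding nalidixic acid to remove the donor.
3. I will allow about a week for colonies and keep the plates for two.
4. I will restreak exconjugants on MYM with apramycin, then patch them with and without thiostrepton. Colonies that resist apramycin but are sensitive to thiostrepton are my double-crossover candidates. If all retain the backbone, I will take them through another round of sporulation and screen again.
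5. I will confirm both cassette junctions by PCR. Because the cells carry multiple chromosomes, I will also run a sensitive test for the intact native locus. That reaction needs one primer in the native flanking DNA, since two internal murG primers would amplify the tagged copy in every isolate.
6. I will verify that the tagged gene is still present and that the hyphae fluoresce.
7. I will grow one confirmed isolate from each mating beside the parent on MYM for about seven days, compare growth and sporulation, and freeze spore stocks for imaging.

If no replacements appear, I will first check delivery, the homology arms and possible effects of the cassette on neighboring genes. The MYM already on the shelf is suitable for both selection and comparison.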